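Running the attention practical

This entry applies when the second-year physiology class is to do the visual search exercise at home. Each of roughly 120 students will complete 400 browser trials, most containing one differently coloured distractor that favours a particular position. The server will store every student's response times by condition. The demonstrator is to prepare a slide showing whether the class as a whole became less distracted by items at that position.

Learned suppression in such data is robust across a group, although each person's score is unreliable. That unreliability matters when scores are correlated with another ability, which calls for reliability estimates with and without outliers and, if those are adequate, adjustment for separately measured capture. The slide concerns the whole class, so the ordinary subtraction is correct.

1. Apply the usual exclusions for errors and implausible response times, using the same rules in every condition so that the comparison is fair.
2. For each student, subtract the mean response time with frequent-position distractors from that with rare-position distractors. This makes each student their own control.
3. Average the differences and calculate a 95% confidence interval across students. The interval already includes the noise in their scores, so it needs no reliability correction.
4. Plot that mean and interval against a zero line, since zero represents no advantage. If the interval lies above zero, tell the class that it learned to suppress the position. Otherwise, say that this run did not demonstrate learning.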